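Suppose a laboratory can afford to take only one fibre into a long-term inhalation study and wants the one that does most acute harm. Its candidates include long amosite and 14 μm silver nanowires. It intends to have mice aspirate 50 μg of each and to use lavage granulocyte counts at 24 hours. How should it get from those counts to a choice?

A count equals free airspace granulocytes multiplied by the fraction recovered. Neither term measures tissue lesions, so the highest count need not mark the worst injury. Indeed, amosite can count below these nanowires while causing worse lesions. Either term could be responsible, through congestion reducing recovery or through fewer granulocytes arriving, and animal or dosing variation may add to it. Injury therefore needs its own measurement: lavage one lung and score the other, unwashed, blind. If the orders conflict, try reporting each separately, and keep amosite on the shortlist despite its lower count.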